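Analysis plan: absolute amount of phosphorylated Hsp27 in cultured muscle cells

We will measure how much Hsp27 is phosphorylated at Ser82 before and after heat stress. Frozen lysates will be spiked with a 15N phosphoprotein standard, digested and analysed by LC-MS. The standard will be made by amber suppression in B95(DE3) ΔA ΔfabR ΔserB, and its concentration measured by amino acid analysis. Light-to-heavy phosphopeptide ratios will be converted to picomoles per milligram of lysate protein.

Every result depends on the standard's phosphorylated fraction, f. This host lacks release factor 1, so misread amber codons produce full-length protein that counts towards the measured concentration. Conventional high-density labelling can lower f to about 0.1, which would inflate our answers tenfold if ignored.

We will therefore grow the standard from a 1:100 inoculum directly in complete 15N medium, inducing with 1 mM IPTG at an OD600 of 0.6–0.8. Expression will default to 37°C, where we anticipate an f of roughly 0.8–0.9. Because that expectation may not hold at our site, an unlabelled pilot will cover 25, 30 and 37°C, ranked by f before yield.

For each labelled batch, f will be the shifted Phos-tag band's share of the combined shifted and unshifted signal, with unmodified Hsp27 as the reference. Mass spectrometry will confirm phosphoserine and look for substitutions such as glutamine.

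The endogenous amount will be calculated as the light-to-heavy ratio × total picomoles of standard added × f, divided by milligrams of lysate protein. Uncertainty in f will be carried into the reported amounts.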